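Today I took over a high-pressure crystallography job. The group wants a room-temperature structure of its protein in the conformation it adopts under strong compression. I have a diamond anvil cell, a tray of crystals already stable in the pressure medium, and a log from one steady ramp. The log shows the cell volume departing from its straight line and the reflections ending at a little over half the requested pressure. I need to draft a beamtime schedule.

My instinct is to put the long wait at the end, but by then mixed conformers may have wrecked the lattice. Nor do I know that creeping through the transition would work. I'll book 12–16 hours with a fresh crystal at roughly two-thirds of the pressure where reflections vanished, checking that volume still declines linearly there. Fainter spots won't make me abandon it. Next morning I'll verify the pressure, ascend, and collect when readings stabilize. That fraction is only a starting guess, so I'll save spares for other holds.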